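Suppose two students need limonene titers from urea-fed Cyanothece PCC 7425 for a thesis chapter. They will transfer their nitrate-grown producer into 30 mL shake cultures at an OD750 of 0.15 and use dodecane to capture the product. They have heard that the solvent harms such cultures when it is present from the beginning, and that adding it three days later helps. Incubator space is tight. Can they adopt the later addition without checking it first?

**1. Do they need a preliminary comparison, or can they go straight to the later addition?**

They can go straight to it. Their strain, vessel, density and fresh transfer from nitrate are the very conditions in which waiting helps. Dodecane at inoculation lowers growth and recovered limonene in these urea cultures, despite scarcely affecting growth on nitrate, and adding it at 72 hours lessens that harm. Some other interval might do better, but this one is a sound default. A change of strain, medium, solvent or inoculum would call for comparing immediate, delayed and no overlay.

**2. How should they run the cultures?**

They can use BG-11 lacking nitrate and containing 3.78 mM sodium carbonate, with 9.52 mM sodium bicarbonate and 2.92 mM calcium chloride added. After two washes in nitrate-free medium, the cells go in at an OD750 of 0.15 with 1 mM urea. The flasks shake without solvent at 30°C under 18.75 µmol photons/m²/s. At 72 hours, each receives 6 mL dodecane, which is 20% of the culture volume.

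Further 1 mM portions of urea follow on days 4 and 8. Giving more than 2 mM in one go brings healthy growth to an earlier end and leaves less biomass. At harvest, the titer is the mass of limonene in the whole overlay divided by 0.030 L.

**3. If their titer came to a little under half the nitrate value, would the remedy have failed?**

No. About half is the most they should expect even with the wait. Residual solvent stress and urea itself are both candidates for that shortfall, so their chapter should not assign it to either. Likewise, extra cell density and acclimation to urea are only possible reasons for the benefit, and using the procedure does not require choosing between them. They should add the dodecane at 72 hours and spend their incubator space on replicates.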